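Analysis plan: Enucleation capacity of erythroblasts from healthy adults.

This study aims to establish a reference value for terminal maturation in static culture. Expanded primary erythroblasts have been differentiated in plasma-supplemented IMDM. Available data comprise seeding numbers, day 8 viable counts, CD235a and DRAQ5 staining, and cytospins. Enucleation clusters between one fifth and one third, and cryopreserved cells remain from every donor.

The existing values will be treated as specific to IMDM on day 8. This base can understate achievable enucleation at that time about twofold, even with plasma, and agreement among donors cannot reveal a limitation they all share.

The primary analysis will be a paired comparison with human plasma-like medium (HPLM). Cells from at least three donors will be divided between the bases at one density. Both arms will receive holo-transferrin at 500 µg/mL, erythropoietin at 3 U/mL and human serum at 2%, with medium changes on days 3 and 6.

CD235a-positive, DRAQ5-negative cells will count as enucleated, subject to cytospin confirmation. Extruded nuclei below about 7 µm will be excluded. We will report within-donor differences in day 8 enucleation and in yield, defined as viable count × enucleated fraction ÷ number seeded. Yield will determine the reference condition, because percentages alone conceal cell loss.

Support for HPLM is limited, so its benefit will be measured here. If that proves impossible, the report will identify IMDM as a likely limitation. Conclusions will not extend to longer IMDM protocols, which can achieve high enucleation, or to reticulocyte function.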